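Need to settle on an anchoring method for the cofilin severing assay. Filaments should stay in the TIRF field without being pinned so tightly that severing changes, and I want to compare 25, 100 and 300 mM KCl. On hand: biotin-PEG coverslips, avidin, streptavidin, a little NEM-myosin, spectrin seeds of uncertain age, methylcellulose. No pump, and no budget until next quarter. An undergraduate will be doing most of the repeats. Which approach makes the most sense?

I'd use methylcellulose on the biotin-PEG coverslips, with no anchor. It keeps filaments in the TIRF field while leaving them free to twist, needs only a pipette, and gives your undergraduate the fewest steps to vary.

Block tape chambers with 1% BSA, then add preformed filaments in 0.25% methylcellulose (4000 cP) with a cut tip. Check all three salts without cofilin first, keeping filaments sparse because bundling is likeliest at 300 mM. If they lift off, raise methylcellulose to 0.4% throughout. Flow washes untethered filaments away, so mix in cofilin just before loading and keep the delay fixed. Try 10 to 300 nM at each salt, since severing peaks at partial occupancy. Hold pH constant, omit phalloidin, and count early breaks per micron per second against cofilin-free controls.

If fragments escape too quickly or you need buffer exchange, borrow some biotin-actin and tether sparsely, using about 0.2% with streptavidin. Native streptavidin and actin are both negatively charged, so capture can be poor at low salt. Load every chamber at one salt, trying 300 mM first, then switch to the test buffer and check that filaments stay attached. Avoid avidin, whose positive charge can grip actin more tightly at low salt, confounding your comparison. NEM-myosin also pins filaments and may hold differently across salts. Spectrin seeds are useful for single-end attachment if they still nucleate, but severed pieces go free.

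Make one methylcellulose stock for the whole series and have your student dispense it by weight, because it pipettes badly.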